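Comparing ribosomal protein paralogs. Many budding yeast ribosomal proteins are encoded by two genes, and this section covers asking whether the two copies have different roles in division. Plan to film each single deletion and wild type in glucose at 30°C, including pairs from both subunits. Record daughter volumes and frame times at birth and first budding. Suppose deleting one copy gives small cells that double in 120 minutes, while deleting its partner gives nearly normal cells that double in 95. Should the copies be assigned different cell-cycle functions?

1. Base the comparison on G1 minutes at matched birth size. Across media giving doubling times of 86–124 minutes, wild-type daughters born the same size reach budding in nearly the same average time, so slower ones gain less and bud smaller. Large-subunit deletions show this pattern too. On a volume score, the slower member of a pair can falsely appear to lack a G1/S inhibitor.

2. Measure every doubling time, because steady timing is not established for growth slower than that range. If a strain is slower, film wild type in the standard medium and in one matching the slowest strain's rate. Should size-matched duration change, regard minutes as confounded as well.

3. Follow at least 100 daughters per strain for the first pass, timing each from birth to bud emergence.

4. For each deletion and wild type, find the birth-size intervals containing 80% of their daughters, and divide the overlap into ten equal-width bins. Slow cultures make smaller newborns, which wait longer, so unmatched averages would suggest a delay.

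5. Subtract the wild-type median duration from the deletion median in each bin and average the ten differences. Score every deletion separately, since small-subunit deletions tend to lengthen size-matched G1 even when they grow no more slowly than large-subunit ones.

6. Repeat the calculation for ln(budding volume/birth volume), because duration is only a partial correction. Reduced gain by itself is expected from slow growth. Shorter G1 suggests inhibitor loss when gain also falls, but is probably a false hit when gain is normal. Longer G1 suggests activator loss, although it is ambiguous in a very slow strain that also gains less.

7. Confirm hits with at least 300 daughters, then compare the partners. Pursue distinct G1 roles where their confirmed timing scores differ and the gain supports that reading. Where only size or gain differs, record the growth difference and make no size-control assignment.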